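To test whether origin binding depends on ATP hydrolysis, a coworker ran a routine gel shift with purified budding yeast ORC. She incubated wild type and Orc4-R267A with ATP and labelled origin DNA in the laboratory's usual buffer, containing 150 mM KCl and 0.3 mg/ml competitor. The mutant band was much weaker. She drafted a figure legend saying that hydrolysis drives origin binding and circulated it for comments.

Gels like this arise because R267A removes more than catalysis. In this buffer, ATP increases wild-type binding by a factor of about seven, whereas the mutant gains nothing and binds about as poorly as an Orc1 Walker A mutant. Wild type binds well with ATPγS, despite suppressed hydrolysis. The weak band therefore does not support her legend, even though the mutant appears normal in gentler footprinting assays.

Her first and most important step is to compare wild type in ATP with wild type in ATPγS. If incubation is lengthy, she should check how much of the analogue has been hydrolysed.

Second, she should place the mutant beside wild type with each nucleotide and with neither, adding apyrase to the nucleotide-free mixtures ahead of ORC. A Walker A complex will show binding without normal ATP engagement, and a disrupted-site probe will test specificity.

Third, she should take the single-ORC band, compute shifted/(shifted + free), and express each value relative to wild type with ATP on the same gel. Dividing each protein's ATP value by its nucleotide-free value gives the stimulation. Provided binding is below saturation, a result near one means there is none.

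Fourth, if wild type succeeds with ATPγS where R267A fails, she should rewrite the legend to say that the mutation impairs ATP-stimulated binding. Any claim about dissociation rates needs a separate measurement.

Should she continue to helicase loading, she must vary both ORC and salt, with 250–350 mM potassium glutamate a useful range. Permissive buffer or densely packed DNA on beads may hide poor affinity. ATPγS will no longer single out ORC, because it also inhibits hydrolysis by Cdc6 and Mcm2–7.

The defect is established for only one origin, and buffer effects have not been disentangled from assay format. She may still find the mutant useful in milder conditions, provided it passes these same controls there.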